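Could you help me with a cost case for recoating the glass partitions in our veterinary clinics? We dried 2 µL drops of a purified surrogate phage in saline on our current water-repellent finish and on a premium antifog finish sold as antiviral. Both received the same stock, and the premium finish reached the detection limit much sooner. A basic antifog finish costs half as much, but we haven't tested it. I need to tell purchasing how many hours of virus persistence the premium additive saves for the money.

You cannot yet assign those hours to the additive. Antifog finishes usually spread water, leaving fewer infectious units per wetted area, and sparse deposits become undetectable sooner. A tenfold drop in density can cut survival severalfold, so the cheap finish might deliver much of the same benefit.

First, obtain the basic finish and measure drop footprints on all three from scaled photographs. Divide dose by footprint to get density.

Next, compare them at one density well above detection, ideally with equal doses and volumes held on equal marked areas. If the repellent finish will not stay covered, use concentration = target density × footprint / drop volume, and note the differing doses and drying times. Run a tenfold lower density alongside. An advantage for premium over basic at matched density would support an effect beyond spreading.

Finally, compare identical drops on all three, since spreading is a real benefit against splashes. Cost the premium finish on the hours it saves over the basic one, with confidence intervals. Tell purchasing that these saline figures may not hold for virus in saliva or other soil.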